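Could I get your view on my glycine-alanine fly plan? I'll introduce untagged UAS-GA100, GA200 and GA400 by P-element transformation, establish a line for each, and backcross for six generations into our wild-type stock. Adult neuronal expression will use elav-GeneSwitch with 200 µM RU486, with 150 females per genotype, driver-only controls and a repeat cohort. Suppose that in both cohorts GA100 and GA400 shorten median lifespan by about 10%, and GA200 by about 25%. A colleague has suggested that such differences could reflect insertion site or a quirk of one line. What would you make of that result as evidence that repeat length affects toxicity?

I picture a neuron in one of these flies after the move onto RU486 food. As the fly feeds, the drug arrives, GeneSwitch binds the UAS, and poly-GA accumulates over hours to days. What the neuron experiences is a certain amount of a certain peptide, and that amount depends on the chromatin around the transgene. P-elements land at different sites, where expression can easily differ severalfold. The insertion may also disrupt a gene or let GeneSwitch drive a neighbouring one.

How much of this would I need? The gap is only 15 percentage points of median lifespan, and a twofold difference in the dose of an aggregating protein could plausibly produce it. With one line per construct, length and site are completely confounded. Six backcrosses clean up unlinked background, but the insertion and its flanking DNA stay together. Driver-only flies lack the insertion, and the repeat cohort inherits the same one, so a position effect would reproduce faithfully.

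I also wonder whether the neuron still makes the length on the label. Long repeats can contract during cloning or propagation, and a shortened GA400 could resemble GA100. That is less likely than unequal expression, particularly with varied codons, but is worth checking in the final stocks. A true toxicity peak at intermediate length is possible too, since very long peptides may be made less efficiently or aggregate differently.

I would therefore side with your colleague. The result would show that this GA200 line is reproducibly more harmful, but would say little about length. I would put all three constructs into one attP site using phiC31 integrase, verify their lengths, compare transcript levels, and run each genotype with and without RU486. If P-elements are unavoidable, I would use several independent insertions per length and compare them at matched expression. If GA200 remained worst, I would believe that length matters.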